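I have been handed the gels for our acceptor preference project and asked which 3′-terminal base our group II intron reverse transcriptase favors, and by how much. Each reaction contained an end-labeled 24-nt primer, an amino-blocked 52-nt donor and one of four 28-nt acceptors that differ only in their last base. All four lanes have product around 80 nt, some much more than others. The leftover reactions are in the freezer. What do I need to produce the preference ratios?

Ordinarily I would compare the 80-nt bands, but that credits the acceptor with everything of that length. The enzyme can jump into a second donor, internally or at its blocked end, and free primer may start at a donor's end, giving about 76 nt. My weakest acceptor's band could be largely background, which would flatten the ratios.

So I need sequences from all four reactions. I will cut out every region above the unswitched product, record its intensity I without length correction, and amplify it without relying on acceptor sequence. Out of all its reads, c will be the share starting with a correctly primed, finished donor copy, and a the share where such a copy runs into acceptor. I will include acceptor reached after a second donor, and say so.

Each efficiency is then 100 × Σ(I × a) / [U + Σ(I × c)], where U is the 52-nt signal including non-templated additions. Only then can I take ratios.

This weighting has not been validated, and amplification may skew it. I will run no-acceptor and primer-plus-acceptor controls, expecting only rough agreement with the former because the templates compete for enzyme.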